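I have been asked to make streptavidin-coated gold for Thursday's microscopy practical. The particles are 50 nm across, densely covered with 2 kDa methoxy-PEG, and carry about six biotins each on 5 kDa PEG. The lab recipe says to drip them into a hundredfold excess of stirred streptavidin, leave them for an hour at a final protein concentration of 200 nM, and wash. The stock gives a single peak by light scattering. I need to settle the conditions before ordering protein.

Will an hour be enough? I would doubt it if the biotin chains were the same length as the dense PEG around them. The neighbours then bury the biotin, and binding can slow so much that most particles stay empty despite excess protein. My biotins, though, sit on 5 kDa chains above a 2 kDa layer, so they already protrude. I have no reason to change the coating or buy enough protein for micromolar loading. I will follow the recipe, wash, and run our normal binding check on a biotin slide.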